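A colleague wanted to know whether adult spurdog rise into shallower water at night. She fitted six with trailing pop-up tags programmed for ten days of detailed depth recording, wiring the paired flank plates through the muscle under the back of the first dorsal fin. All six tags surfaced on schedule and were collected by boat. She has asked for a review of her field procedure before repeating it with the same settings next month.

Her attachment is suitable and can stay as it is. Muscle placement becomes a problem on long deployments, when wires have time to creep out through the thin tissue, typically freeing the harness at around six to seven months. A year of tracking would justify putting the forward wire through the cartilaginous base of the first dorsal spine. Ten days is far too short for that slow failure. She should again pass both wires through the muscle, clear of the backbone, secure the padded plates and check that the tag trails free of the fin.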